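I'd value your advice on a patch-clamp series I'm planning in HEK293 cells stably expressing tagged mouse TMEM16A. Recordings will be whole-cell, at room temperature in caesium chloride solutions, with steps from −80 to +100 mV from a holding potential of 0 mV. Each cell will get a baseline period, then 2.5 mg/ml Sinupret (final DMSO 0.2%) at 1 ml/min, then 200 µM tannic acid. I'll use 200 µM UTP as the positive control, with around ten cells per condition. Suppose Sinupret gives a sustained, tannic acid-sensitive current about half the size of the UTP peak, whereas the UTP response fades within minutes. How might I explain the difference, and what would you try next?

TMEM16A opens when cytosolic calcium rises. UTP releases stored calcium through P2Y receptors, so its current fades as receptors desensitise, stores empty and channels run down. A sustained Sinupret current suggests either modest, continuing calcium entry or a more direct action, such as increased calcium sensitivity. Could the solvent do this? At 0.2%, DMSO is very unlikely to generate half a UTP peak; simply match it in the baseline solution.

I would next buffer the pipette with 10 mM BAPTA, separately remove bath calcium, and image calcium. Activation without a calcium rise, especially in inside-out patches at fixed calcium, would favour direct action. Confirm channel identity with Ani9 or parental cells, since tannic acid is unselective.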